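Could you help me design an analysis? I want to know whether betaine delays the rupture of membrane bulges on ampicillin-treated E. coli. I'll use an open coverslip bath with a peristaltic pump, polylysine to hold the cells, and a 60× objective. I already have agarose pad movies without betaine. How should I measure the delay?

Your bath moves liquid over something that has little support of its own. Such objects can shift, and then mislead whoever measures them. Macrophages perched on the inner surface of the embryonic mouse brain come off during preparation for staining, for example, leaving falsely low counts.

Polylysine anchors your cells, but that doesn't guarantee that their bulges stay on. With cephalexin, bulges freed by flow stop growing and persist. I suspect the same with your drug and bath, which would exaggerate betaine's benefit.

Since even gentle perfusion can lengthen the time to rupture, probably partly through detachment, measure the delay against a betaine-free bath instead of your pads. Keep the pump speed, ampicillin and medium change identical. Capture a frame at least every two seconds, recording detachment as a separate fate when a bulge shows a gap or moves independently. Never count washing away as rupture. Give each bath's detached fraction, and compare lifetimes both including and omitting those bulges.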